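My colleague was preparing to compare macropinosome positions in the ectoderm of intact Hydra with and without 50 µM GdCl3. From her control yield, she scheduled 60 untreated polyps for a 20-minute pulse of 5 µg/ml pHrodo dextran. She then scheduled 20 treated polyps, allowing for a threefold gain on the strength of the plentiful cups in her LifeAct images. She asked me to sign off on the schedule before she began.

The control calculation is sound, but the treated group should also have 60 polyps. Her discount comes from cups, while her analysis needs completed vesicles. Under these conditions gadolinium markedly increases cups without detectably increasing filled macropinosomes, so 20 polyps would probably supply about a third of her target.

The counts can diverge because cup abundance depends on how long cups last, whereas vesicle production depends on how many close. Poor acidification could also hide vesicles from pHrodo. Which explanation holds for gadolinium is unresolved, and the limited uptake evidence leaves room for a modest change.

She should keep the target divided by control vesicles per polyp as her group size, with the imaged area held constant, unless a replicated dextran pilot shows a gain. She should also check the yield in her first treated batch. If cups rise and cargo does not, she can film both together, often enough to resolve a cup's roughly two-minute life, and score the fraction that leave a filled vesicle. A pH-insensitive dextran would test for hidden vesicles.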